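At first glance, I'd have credited the domain. I've been reading about candidate gene-activating domains fused to TetR, a DNA-binding protein, in rodent malaria parasites. A drug releases the fusion from DNA and the reporter dims. But bare TetR can drive that reporter too, and nobody knows how.

Then there are fly neurons, where expressing a silencing hairpin can raise the activity of the energy sensor AMPK. A hairpin aimed at nothing does it as well, possibly through the silencing machinery. Both times, merely installing the apparatus produces the supposedly specific signal.

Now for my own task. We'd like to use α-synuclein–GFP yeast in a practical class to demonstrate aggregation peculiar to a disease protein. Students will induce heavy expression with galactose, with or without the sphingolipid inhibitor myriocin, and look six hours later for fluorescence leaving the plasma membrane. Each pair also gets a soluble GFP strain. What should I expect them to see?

Only one strain has anything installed at the membrane. That placement is my TetR, or my targetless hairpin, and α-synuclein's identity is what will collect the credit. I expect puncta in most treated α-synuclein cells, diffuse soluble GFP, and a room full of students convinced of something they haven't tested.

The analogies can't tell me the background's size, but in this yeast it's known to be large. With sphingolipid synthesis blocked, harmless GFP anchored to the plasma membrane forms puncta in roughly three-quarters of cells, much like α-synuclein, and can even become toxic.

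I'll add a strain whose GFP ends in Ras2's last nine residues, on the same vector and promoter. Beforehand I'll check for similar abundance, and for a bright rim and healthy growth without drug. Students will score all three strains, and wherever anchored GFP matches α-synuclein, they should report general mishandling of membrane-targeted proteins.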